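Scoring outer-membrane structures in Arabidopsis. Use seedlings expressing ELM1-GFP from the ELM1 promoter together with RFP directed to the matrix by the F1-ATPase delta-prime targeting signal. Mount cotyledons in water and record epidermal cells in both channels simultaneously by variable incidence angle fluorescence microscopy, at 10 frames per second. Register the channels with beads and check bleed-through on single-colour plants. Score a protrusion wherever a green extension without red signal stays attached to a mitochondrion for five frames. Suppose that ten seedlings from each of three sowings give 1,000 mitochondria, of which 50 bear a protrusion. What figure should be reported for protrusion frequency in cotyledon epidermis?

The first thing I'd check is whether movement could manufacture a green extension. A mitochondrion streaming at roughly 1–5 µm per second travels 0.1–0.5 µm per frame, enough to create a green leading edge if the colours were taken in turn. Your channels are simultaneous and registered, so both blur together. Five frames last half a second, long enough to reject noise and most passing objects, but short for membrane tubules that probably persist for seconds or more. Longer recordings offer more chances to see one, so state the observation window.

Next, could the red signal run out? Bleaching would dim the mitochondrial body along with the extension, which you would notice. Geometry matters more. As a rough estimate, a 100 nm tubule has a fifth of the membrane per unit length of a 500 nm body, but only a few percent of the matrix at most. A very thin matrix-containing extension could therefore look green only. That limits any claim that inner membrane is absent, but it doesn't alter the count under your definition, which is the absence of detectable red signal.

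Finally, could the preparation induce protrusions? Oxygen can fall under a coverslip over minutes to tens of minutes, whereas a few hundred frames take well under a minute, so fresh mounts should be little affected. Expression from the ELM1 promoter also makes gross membrane distortion by excess marker unlikely.

I'd report 5%, or 50 of 1,000 mitochondria, as bearing an ELM1-GFP-positive protrusion without detectable matrix RFP for at least 0.5 seconds. The simple binomial 95% interval is about 3.8–6.5%, and it will be somewhat wider if protrusions cluster among your 30 seedlings. Specify that the figure describes the mitochondria near the outer surface of cotyledon epidermal cells, which is the layer this illumination samples.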